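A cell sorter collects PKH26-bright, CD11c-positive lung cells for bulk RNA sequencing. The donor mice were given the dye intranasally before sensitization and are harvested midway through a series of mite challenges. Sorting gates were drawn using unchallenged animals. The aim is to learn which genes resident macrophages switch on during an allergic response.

Bulk expression averages everything sorted, weighted by RNA content. Dendritic cells that transiently gain dye during challenge would therefore look like macrophage gene induction. Resting lungs, recovered lungs and negative monocytes or granulocytes cannot exclude this. It follows that purity must be tested in challenged donors on sorting days. Define dendritic cells through low CD64 and MerTK, measure their labeled number and share against saline and no-dye challenged controls, and gate them out. Quantify starting interstitial labeling as well, because dye need not mean alveolar origin. Contamination levels are poorly established, so measure yours.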